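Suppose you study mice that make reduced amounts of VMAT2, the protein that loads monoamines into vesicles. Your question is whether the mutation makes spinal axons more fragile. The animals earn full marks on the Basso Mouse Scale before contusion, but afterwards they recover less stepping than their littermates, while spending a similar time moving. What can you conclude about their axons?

You can conclude very little, because stepping needs drive as well as wiring. Injured α-synuclein knockouts can score some two points below controls despite normal activity and better axon survival. Your line also has altered dopamine handling, so deliberately bypass release. Score both genotypes before and 15 minutes after the D1/D5 agonist SKF-81297. We are extrapolating from slight evidence, so pilot 0.1 to 2 mg/kg intraperitoneally against vehicle. If mutants alone improve temporarily, without becoming more active, suspect weak drive to surviving circuits. Then settle fragility under the microscope.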